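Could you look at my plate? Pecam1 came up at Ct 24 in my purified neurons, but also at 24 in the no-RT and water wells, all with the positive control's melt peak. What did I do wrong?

Most likely a shared reagent is contaminated with Pecam1 amplicon or positive control. The matching melt argues against primer dimers, and genomic DNA in your sample wouldn't explain the water wells. This run can't tell you about neuron purity.

1. Check the other genes' water wells. If they're clean, suspect the Pecam1 primers first, although amplicon could be in any reagent.
2. Clean the bench and pipette exteriors with 10% bleach, then water, and use filter tips.
3. Run blanks with fresh water and mix, comparing old and fresh primer dilutions. If both amplify, reorder the primers, ideally for a different Pecam1 region so old product can't amplify.

Once the blanks are clean, rerun, loading the positive control last. Keep finished plates sealed and away from your setup area.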